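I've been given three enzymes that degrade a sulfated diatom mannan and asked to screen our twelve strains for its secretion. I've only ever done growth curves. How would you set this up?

I'd purify each strain's culture medium by anion exchange, digest it with the enzymes and measure the new reducing sugars with PAHBAH, a simple colour assay. The difference between active and boiled enzymes is your mannan signal. The column matters because merely concentrating and desalting retains other polymers that may block the enzymes completely.

First ask the supplier for purified mannan, the producing strain, and their buffer, enzyme doses and temperature. Get that control digest working before using samples.

- Grow three 250 mL cultures per strain, plus the known producer and uninoculated medium. Count cells as usual and harvest a few days into stationary phase, when exudate has accumulated but cells are still healthy.
- Spin gently, pass the supernatant through a combusted GF/F filter at low vacuum, and freeze it. Broken cells release sugars that could pass for secretion.
- Load 200 mL onto a small anion exchange column, wash with 1.35 M NaCl and elute with 2.5 M. Keep the wash, since elution varies with strain and resin.
- Dialyse the eluate against water (3.5 kDa cutoff), freeze-dry and redissolve in 1 mL of enzyme buffer.
- Digest 100 µL portions overnight with all three enzymes, with boiled enzymes, and with active enzymes plus 20 µg of mannan to reveal inhibition. Include an enzyme-only blank.
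- Freshly mix one part 5% PAHBAH in 0.5 M HCl with four parts 0.5 M NaOH. Heat 50 µL of digest with 200 µL of reagent at 95 °C for 10 minutes, cool and read at 410 nm. A mannose kit would miss the main product, mannose-6-sulfate.

Calibrate with purified mannan digested alongside, at roughly 10 to 500 µg/mL, and report mannan equivalents per litre and per cell. Pilot the producer and two strains first, taking spiked medium through the whole procedure to check and correct for recovery.

If signals are weak, purify a litre and check the wash for mannose by acid hydrolysis. If the spike digests worse than in buffer, call a negative inconclusive and purify further. For borderline positives, HPAEC-PAD of the digest is more sensitive and specific. Even a valid negative only means these enzymes found nothing, since a differently sulfated mannan may resist them, and bacteria in non-axenic cultures may have eaten it.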